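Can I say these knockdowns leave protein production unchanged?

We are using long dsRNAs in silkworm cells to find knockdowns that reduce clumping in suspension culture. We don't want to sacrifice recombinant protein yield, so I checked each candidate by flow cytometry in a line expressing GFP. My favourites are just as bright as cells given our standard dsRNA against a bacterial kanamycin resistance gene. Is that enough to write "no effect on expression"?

Run your standard dsRNA alongside mock-treated cells and a second, unrelated dsRNA at the same dose before you write that. A bacterial sequence can share a short stretch with a silkworm transcript, and silencing that one gene might lower GFP. Your favourites would then be costing you just as much yield. More replicates of the present comparison cannot show this.

Choose the second control by searching both strands against silkworm transcripts, aiming for no 19-nucleotide matches. On several independent days, divide each control's per-cell brightness by the mock value, and calculate confidence intervals.

If both ratios sit near one, well inside the loss you can tolerate, your claim holds. If they are similarly reduced, suspect dsRNA treatment itself and compare at matched doses. If only the kanamycin resistance control is reduced, replace it and remeasure brightness and clumping. Meanwhile, estimate true expression as (candidate/control) × (control/mock).

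The evidence for this problem is thin and comes from fly cells, so your control may be fine. For now, write "similar to the control dsRNA, which has not been validated."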